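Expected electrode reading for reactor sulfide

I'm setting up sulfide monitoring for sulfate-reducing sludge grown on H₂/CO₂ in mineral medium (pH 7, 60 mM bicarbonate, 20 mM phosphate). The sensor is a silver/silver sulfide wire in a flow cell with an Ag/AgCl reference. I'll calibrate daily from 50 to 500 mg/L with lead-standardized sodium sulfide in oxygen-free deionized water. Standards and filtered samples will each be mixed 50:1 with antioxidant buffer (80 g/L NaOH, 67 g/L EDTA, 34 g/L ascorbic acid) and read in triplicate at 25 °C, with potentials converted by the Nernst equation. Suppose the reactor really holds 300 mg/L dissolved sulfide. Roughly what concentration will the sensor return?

It will read far too low, probably below 1 mg/L and well outside your calibration range.

The electrode senses S²⁻ activity, which falls about tenfold per pH unit here. The medium's salts would shift activity only modestly through ionic strength, but their buffering matters greatly. At 50:1, the antioxidant buffer supplies only about 30 mM free hydroxide. That takes your water standards to roughly pH 12.5, whereas bicarbonate, phosphate and dissolved CO₂ consume it and hold samples near pH 9 to 9.5. Samples therefore show roughly a thousandth of the expected S²⁻ activity.

Mix both samples and standards 1:1 with the buffer, confirm matching pH above 13, and check recovery with a spiked sample.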